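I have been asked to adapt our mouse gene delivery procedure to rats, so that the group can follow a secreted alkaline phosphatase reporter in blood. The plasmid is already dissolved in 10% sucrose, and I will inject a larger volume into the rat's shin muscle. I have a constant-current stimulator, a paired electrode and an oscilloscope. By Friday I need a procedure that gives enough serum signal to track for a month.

The usual approach would be to let the DNA soak in for several minutes, trusting the bigger bolus to keep conductance low, but volume is no guarantee. In mouse muscle, even a large sucrose injection loses around 40% of its conductance effect in a minute. By five minutes conductance is back to normal or possibly higher, probably because ions enter and fluid disperses. With current fixed, the extra field goes too, and a minute's pause can halve expression.

So I will make injecting and pulsing one action. First I will measure baseline conductance as I/V with my intended settings. Then I will fix the electrodes to the needle, arm the stimulator with twice the baseline voltage available, inject and fire straight away from the center of the bolus. Baseline conductance divided by pulse conductance will give my approximate field gain.

The mouse evidence is thin, and rat perfusion and my larger volume could change the pace. I will therefore try zero, one and five minutes in separate rats, recording conductance and serum reporter, before fixing one delay for everyone.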